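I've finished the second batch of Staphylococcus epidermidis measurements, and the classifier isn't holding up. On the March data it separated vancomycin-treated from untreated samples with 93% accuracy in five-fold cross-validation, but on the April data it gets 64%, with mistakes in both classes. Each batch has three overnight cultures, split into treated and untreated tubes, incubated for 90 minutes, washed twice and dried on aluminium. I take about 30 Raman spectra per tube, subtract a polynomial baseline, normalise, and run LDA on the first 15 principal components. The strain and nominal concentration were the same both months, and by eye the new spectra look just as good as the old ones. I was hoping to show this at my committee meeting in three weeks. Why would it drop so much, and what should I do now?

My best bet is that the 93% was optimistic. If the folds split spectra randomly, each tube appeared in both training and testing, so the model could recognise tubes. You really have three replicates per month.

Rerun March leaving out one whole culture at a time, refitting PCA inside each fold, then do the same for April. If both hold up, suspect a batch shift: check phenylalanine alignment and subtract each batch's control mean.

If both collapse, plot treated minus untreated for all six cultures. Consistent differences suggest overfitting, so try about five components. Inconsistent ones suggest a weak drug response, so confirm inhibition, standardise starting density and use exponential cultures, since vancomycin needs growing cells.

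Then freeze the pipeline, test fresh cultures on three separate days, and show your committee those per-culture results.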